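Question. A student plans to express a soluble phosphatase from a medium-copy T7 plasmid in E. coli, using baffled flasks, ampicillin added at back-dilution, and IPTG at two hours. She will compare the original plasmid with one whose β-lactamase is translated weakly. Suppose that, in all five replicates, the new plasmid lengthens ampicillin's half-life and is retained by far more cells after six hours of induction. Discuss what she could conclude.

Model answer. The manipulation alters the cells' surroundings and the cells themselves at once. When two candidate causes always occur together, the outcome cannot be allotted to either, however reproducible it is. People nevertheless tend to pick the one that they can see changing.

Here the visible change is longer-lived ampicillin, and the unseen one is a smaller investment in the resistance enzyme. She is likely to conclude that plasmid-free cells were suppressed for longer, and so to exaggerate selection. Even with a weak marker, a single dose may be inhibitory for only about three hours, whereas her experiment lasts eight.

She may conclude that the new plasmid slows drug breakdown and improves retention, but not that the first causes the second. In induced T7 cultures of this type, removing ampicillin leaves the gain essentially unchanged. Her leading hypothesis should be reduced burden, even though the phosphatase seems far costlier than the marker.

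She should repeat the comparison with and without ampicillin, including uninduced cultures, and measure retention every few hours on plates mild enough for the weak marker. A smaller gain without drug would support a contribution from selection. An equal gain should be reported as independent of selection, with burden as its probable but unproven cause.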